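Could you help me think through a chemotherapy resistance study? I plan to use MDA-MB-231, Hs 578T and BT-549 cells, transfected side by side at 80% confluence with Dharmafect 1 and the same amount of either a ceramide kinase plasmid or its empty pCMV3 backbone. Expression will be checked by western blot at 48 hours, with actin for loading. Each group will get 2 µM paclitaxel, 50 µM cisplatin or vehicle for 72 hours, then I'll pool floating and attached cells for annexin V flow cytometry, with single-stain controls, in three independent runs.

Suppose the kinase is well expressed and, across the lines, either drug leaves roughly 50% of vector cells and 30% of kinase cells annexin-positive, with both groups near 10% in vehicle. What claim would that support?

It would support the claim that ceramide kinase overexpression partly protects these three triple-negative lines from paclitaxel- and cisplatin-induced death at these doses over 72 hours. Death above background falls from about 40 to 20 percentage points, so it is roughly halved.

Transfection can stress cells, but to explain this gap it would have to affect the groups differently. Both receive the same reagent, backbone and DNA amount side by side, and their matching 10% death in vehicle argues against unequal toxicity. Pooling floating and attached cells keeps detached, dying cells in the count, and agreement across three lines and two differently acting drugs makes the protection convincing.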